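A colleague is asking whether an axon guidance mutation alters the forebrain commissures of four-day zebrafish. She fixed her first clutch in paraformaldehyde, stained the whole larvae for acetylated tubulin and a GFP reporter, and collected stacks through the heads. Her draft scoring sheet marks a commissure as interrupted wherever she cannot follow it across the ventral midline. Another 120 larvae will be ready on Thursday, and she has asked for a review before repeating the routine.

Scoring these stacks could label a hidden commissure as a broken one. By four days, the eyes, jaw and gills obscure the lower and lateral brain, so losing sight of a tract says little about whether it crosses. She needs isolated brains, and dissecting 120 would cost around ten hours.

The essential change comes at fixation. Thursday's larvae should be anesthetized and placed in 2% trichloroacetic acid (TCA) in PBST, meaning PBS plus 1% Triton X-100, for several hours at room temperature. Because TCA forms no cross-links, it probably leaves connective tissue more open to digestion. She should not count on the already fixed clutch responding, and can dissect those by hand.

After several PBST washes, she should rock the batch in collagenase at 1 mg/mL in PBS for 10–20 minutes. The first sign of disintegration, or the 20-minute mark, is her cue to stop with repeated PBST washes. Gentle swirling in a dish of PBST then sheds the eyes and bodies, leaving brains to collect.

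These need no methanol or proteinase K. They get an hour in PBST containing 5% normal goat serum and 2% bovine serum albumin, a night in anti-GFP and anti-acetylated tubulin starting at 1:1,000, washes, and a night in secondaries at 1:500, with both nights at 4°C. She can mount them in PBS in a layered electrical tape well and nudge the coverslip to orient them.

Since broken tracts are her readout, she must rule out preparation damage. The support for this method is only qualitative, so I would first digest wild-type larvae for 10, 15 and 20 minutes at room temperature, count the fraction yielding whole brains, and confirm continuous commissures by fluorescence. Fragmentation calls for less time. Bright-field detail will be indistinct, and any further antibody needs a paraformaldehyde control because some antigens tolerate TCA poorly.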